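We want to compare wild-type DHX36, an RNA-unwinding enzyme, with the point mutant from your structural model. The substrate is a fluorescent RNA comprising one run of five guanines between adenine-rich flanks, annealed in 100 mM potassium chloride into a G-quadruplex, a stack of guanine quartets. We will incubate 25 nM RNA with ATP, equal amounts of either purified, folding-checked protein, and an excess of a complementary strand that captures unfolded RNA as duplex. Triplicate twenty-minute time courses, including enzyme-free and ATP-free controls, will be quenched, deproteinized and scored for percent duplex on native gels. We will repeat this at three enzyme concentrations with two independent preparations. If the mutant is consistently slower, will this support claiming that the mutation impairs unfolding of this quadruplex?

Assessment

A strand with one run of five guanines cannot form a quadruplex alone, because each quartet needs guanines from four runs. The substrate must therefore be a parallel assembly of four strands. That raises the question of whether it survives dilution to 25 nM. Such assemblies form slowly, but with five stacked quartets in potassium they also dissociate extremely slowly, and the enzyme-free control would reveal any decay or invasion by the capture strand. DHX36 readily acts on parallel quadruplexes with a single-stranded 3′ tail, which the flank supplies.

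Percent duplex could still mislead if released strands refolded before capture. Rebuilding this structure requires four strands to meet, which is negligible at nanomolar concentrations over twenty minutes. Pairing with an excess complement needs only two and is far faster. Even if the enzyme unwound some duplex, the released RNA would pair again instead of returning to quadruplex. Deproteinization also removes bound enzyme that might shift bands, so duplex accumulation should track quadruplex disruption.

A slower mutant might instead reflect a poor preparation. Equal protein amounts do not guarantee equal active amounts, but folding checks and agreement between two independent preparations make accidental damage an unlikely explanation. Three enzyme concentrations show whether the difference persists across doses, while time courses separate rates from endpoints. The ATP-free control establishes how much conversion comes from binding alone.

The remaining issue is the scope of the conclusion. Weaker RNA binding, slower ATP hydrolysis or poorer coupling of hydrolysis to movement could each reduce the rate, and this assay need not distinguish them. All are ways of impairing unfolding, and the proposed claim names neither a particular step nor any other substrate.

Yes, a consistently slower mutant would support, with high confidence, the claim that the mutation impairs unfolding of this quadruplex under these conditions. The comparison can proceed as designed.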